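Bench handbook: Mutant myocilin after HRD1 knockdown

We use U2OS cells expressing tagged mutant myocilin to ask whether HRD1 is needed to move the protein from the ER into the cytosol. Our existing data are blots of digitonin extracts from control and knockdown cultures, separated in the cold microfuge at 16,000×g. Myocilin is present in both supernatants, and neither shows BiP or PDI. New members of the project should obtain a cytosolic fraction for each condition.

Do not compare the microfuge supernatants directly. They also hold small vesicles, whose cargo could hide or mimic a knockdown effect, even with blank BiP and PDI lanes. Each gives only an upper bound on the free myocilin extracted. Steps 3 to 5 matter most.

1. Suspend about two million cells in 100 µl of isotonic buffer with 0.01% digitonin and leave them on ice for 10 minutes. Titrate this dose for U2OS first, because the plasma membrane must open while the ER stays sealed.
2. Run the microfuge at 16,000×g for 10 minutes at 4°C to collect bulk ER. Store the pellet (P1) and an aliquot of supernatant (S1) for later comparison.
3. Take the remaining S1 to 100,000×g for 30 minutes at 4°C, giving P2 and S2. This brings down the vesicles that the microfuge missed.
4. Probe all four fractions. S2 must contain Hsp90, showing cytosol recovery, and lack BiP, PDI and ERGIC-53. The last marker is needed because ER residents are scarce in transport vesicles.
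5. Incubate S1 and S2 with trypsin, first trying 0.3 mg/ml for one hour at 4°C. Only exposed myocilin should be cut. Include a Triton X-100 tube so that resistance is not mistaken for enclosure. Antibody depletion without detergent, controlled with an irrelevant antibody, tests exposure independently.
6. Calculate S2 / (S2 + P1 + P2) after adjusting for cell equivalents, since the fractions differ in volume. Do this for both conditions, as the sparse evidence available supports no standard vesicle correction.
7. Examine the pellets by protease protection and flotation, because cytosolic aggregates and surface-bound myocilin are left out of the soluble value.
8. Check for signal peptide cleavage, because myocilin that never entered the ER would also appear in S2. Record any proteasome inhibitor used, since the value then measures accumulation under that treatment rather than normal flux.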